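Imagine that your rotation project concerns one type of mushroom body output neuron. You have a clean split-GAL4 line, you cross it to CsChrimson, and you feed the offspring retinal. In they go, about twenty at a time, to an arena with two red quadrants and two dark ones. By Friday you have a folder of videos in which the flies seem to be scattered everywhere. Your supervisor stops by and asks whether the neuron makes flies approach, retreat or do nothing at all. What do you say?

You say that so far you know only where the flies stood. To know what the neuron did, you need to know where they would have stood without its activation.

And that may well be in the light. Flies with the effector and an empty split-GAL4, meaning two hemidrivers with no enhancers, can be repeatably attracted to red. Suppose yours would score +0.3. A neuron that brings them down to zero is then driving avoidance, and a test against zero will miss it however many videos you collect.

So first, and this matters most, cross that empty split driver to your own effector stock, matching the insertion sites if you can. Please don't grab the conventional empty GAL4 from the next shelf. It can show no attraction where the split control does.

Second, rear both genotypes alike, give them the same retinal, and run them in alternation at one light setting.

Third, allow thirty seconds each for settling, light, rest and light in the opposite quadrants. That switch deals with a favorite corner, but a fly that likes red simply follows it.

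Fourth, take lit minus dark over the total. Average the final five seconds of the two light periods, giving one number per group.

Fifth, subtract the control mean from the experimental mean. For the standard error, divide each genotype's variance by its number of groups, add, and take the square root. Reliably negative means relative avoidance, and reliably positive means relative approach. You may say "no meaningful effect" only if the confidence interval fits within limits you set beforehand. If you test many lines, correct for that.

Finally, overlay the time courses and compare days. Confirm a hit with another driver, and look for stray expression in both brain and nerve cord.

This attraction rests on little evidence, and we don't know its cause. Your control might sit right at zero, and running it is how you find out.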